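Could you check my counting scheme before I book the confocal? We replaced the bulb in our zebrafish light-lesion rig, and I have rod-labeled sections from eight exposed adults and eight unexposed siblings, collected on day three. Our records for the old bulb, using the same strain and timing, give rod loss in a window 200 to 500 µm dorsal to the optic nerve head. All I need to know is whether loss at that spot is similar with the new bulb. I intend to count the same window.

Your scheme is fine. The nerve misleads when it is treated as the boundary between retinal halves: it lies ventrally, so a mostly ventral rod lesion can be scored as dorsal. Comparing halves calls for each subtype's extent from the arc's midpoint. You are revisiting one location, however, and the nerve lets you find it again. Count your window in exposed and unexposed fish, calculate loss as 100 × (1 − exposed count/mean control count), and estimate the difference from the old bulb with a confidence interval. Keep describing the location as dorsal to the nerve.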